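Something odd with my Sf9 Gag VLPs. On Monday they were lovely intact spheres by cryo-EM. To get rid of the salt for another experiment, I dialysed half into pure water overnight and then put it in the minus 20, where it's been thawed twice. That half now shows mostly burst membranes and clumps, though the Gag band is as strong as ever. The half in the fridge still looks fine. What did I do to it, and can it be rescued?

You most likely burst them twice over. Pure water swells enveloped particles osmotically, then slow freezing and thawing without cryoprotectant tears the membranes and clumps the debris. The Gag band is unchanged because the protein is all still there.

The burst particles won't reassemble. A sucrose gradient might recover a few survivors, but I'd keep that half for blots and work from the fridge half.

To remove salt, exchange into 10 mM HEPES, pH 7.4, with 8 to 9% sucrose, which maintains the osmolarity. Try a small aliquot first and check by DLS or EM, adding back 25 to 50 mM NaCl if it clumps. If sucrose interferes, as it does with cryo-EM contrast, remove it just before use. For storage, snap freeze single-use aliquots in sucrose buffer and keep them at minus 80.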